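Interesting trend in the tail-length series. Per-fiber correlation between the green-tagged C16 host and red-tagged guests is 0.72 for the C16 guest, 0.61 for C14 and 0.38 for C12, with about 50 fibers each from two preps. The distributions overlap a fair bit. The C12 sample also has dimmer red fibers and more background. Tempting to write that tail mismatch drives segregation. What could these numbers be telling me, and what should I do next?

The likeliest explanation is that C12 incorporates less well. Shorter tails are more soluble, which would give dimmer fibers and more background, and poorer signal alone lowers correlation. Segregation remains possible, but I wouldn't claim it yet.

First, degrade your C16 red images to the C12 signal and noise levels. If correlation falls to about 0.4, brightness could explain the trend. Then pellet the fibers and measure guest in the supernatant, and reimage with loading adjusted to match red brightness on the fibers.

Add a third prep and compare prep means, since fibers aren't independent replicates and the C14 difference may not hold. Also swap the dyes, which may affect each guest's mixing differently. If that reorders the guests or shifts correlations as much as they differ, don't rank from imaging. If C12 stays low at matched brightness in both assignments, with patches that persist across repeat frames, you have a good case for segregation. Check it without labels by CD additivity and hydrogen/deuterium exchange.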